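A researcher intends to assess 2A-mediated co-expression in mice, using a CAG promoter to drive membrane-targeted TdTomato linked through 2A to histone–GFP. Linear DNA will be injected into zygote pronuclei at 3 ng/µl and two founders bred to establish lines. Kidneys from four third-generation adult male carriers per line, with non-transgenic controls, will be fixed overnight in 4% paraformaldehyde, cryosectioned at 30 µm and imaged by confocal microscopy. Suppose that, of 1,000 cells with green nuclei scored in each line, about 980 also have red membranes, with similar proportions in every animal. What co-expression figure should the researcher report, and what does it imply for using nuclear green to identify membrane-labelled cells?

The straightforward reading is that 980 of 1,000 green-nucleated cells, or about 98% in each line, also carry the membrane label, making nuclear green a reliable marker of red cells.

The main thing that could undermine this is the close packing of kidney cells, since a neighbour's red membrane might be credited to a cell that has only a green nucleus. For that to inflate the figure materially, green-only cells would have to be common. The construct makes this unlikely, because both proteins come from one open reading frame, and a ribosome must translate TdTomato before it reaches histone–GFP. Silencing the transgene would shut off both. Confocal sectioning also limits overlap from cells above and below, and the non-transgenic controls establish the level of kidney autofluorescence. Agreement across animals and two independent lines argues against a peculiarity of one integration site. The remaining 2% could easily reflect dim membranes, cells cut at the section surface or the longer persistence of histone–GFP.

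The straightforward reading therefore holds. The researcher should report that about 98% of GFP-positive cells were also membrane-TdTomato-positive in each line, giving the counts and the values for the four mice per line. In adult male kidney from these lines, a green nucleus identifies a membrane-labelled cell about 49 times out of 50, so it is well suited to that purpose.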